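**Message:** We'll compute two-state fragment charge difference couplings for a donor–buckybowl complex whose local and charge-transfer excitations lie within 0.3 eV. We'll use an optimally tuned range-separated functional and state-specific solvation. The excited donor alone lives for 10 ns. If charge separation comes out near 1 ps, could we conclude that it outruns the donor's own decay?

**Reply:** Most people would worry about badly underestimated charge-transfer energies, but your tuned functional addresses that.

You are also describing many states with just two, and neglected contributions tend to land in whatever is estimated. In brain perfusion imaging, ignoring signal from cerebrospinal fluid inflates the blood flow assigned to neighbouring tissue. In complexes like yours, neglected mixing is probably why recombination couplings can be 30 to 100 times too high, even across a large gap. Findings vary, so anyone quoting recombination should check it.

Your comparison, however, contains no recombination rate. Separation couplings appear to shift by about threefold at most, or roughly ninefold in rate, and your margin would be ten thousandfold. Even 9 ps comfortably beats 10 ns. Go ahead with two-state couplings, and if you get that result, conclude that separation wins.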